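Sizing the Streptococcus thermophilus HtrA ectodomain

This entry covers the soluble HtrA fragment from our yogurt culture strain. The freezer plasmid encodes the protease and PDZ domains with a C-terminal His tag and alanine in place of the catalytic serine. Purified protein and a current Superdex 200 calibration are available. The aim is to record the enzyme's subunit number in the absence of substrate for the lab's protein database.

1. Restore the serine, changing nothing else. This matters most, since an inactive variant can purify largely as hexamer even when its parent is monomeric. Refolding is no substitute, because the mutation remains after any ligands have gone.
2. Purify both proteins natively by nickel affinity and size exclusion, saving every peak. Active Gram-positive ectodomains can survive this, so test for self-digestion before working around it.
3. Check the wild type's length by SDS-PAGE and its cleavage of β-casein (10 µM each, 37°C). These checks distinguish a healthy monomer from damaged material.
4. Load each protein at 10, 50 and 200 µM, and repeat between pH 6 and 9, because concentration and acidity can affect association.
5. Divide apparent mass by sequence mass. A ratio slightly above one fits a flexible monomer, and there is no requirement to find a trimer. Resolve doubtful values by multi-angle light scattering.
6. Enter the substrate-free wild-type state, marking species unique to the variant as mutant-associated. Evidence for the mutation effect is limited, so the variant may be used later if the two agree.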